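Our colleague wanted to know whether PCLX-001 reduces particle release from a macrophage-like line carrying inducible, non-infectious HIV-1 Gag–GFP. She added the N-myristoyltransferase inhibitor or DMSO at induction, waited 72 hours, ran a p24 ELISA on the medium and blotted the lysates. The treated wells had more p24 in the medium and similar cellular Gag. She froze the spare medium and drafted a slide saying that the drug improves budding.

The slide claims more than she measured. A p24 ELISA counts soluble antigen as well as antigen in particles. Gag needs myristoylation to bud, but unassembled Gag can apparently still leave the cell. In a line like hers, total p24 can roughly triple while particles become undetectable. She needs to measure particle-associated Gag separately.

First, she should confirm that her dose reduces incorporation of a clickable myristate analog without reducing viability, because dying cells also release Gag. About 1 µM is a reasonable start, but twice that can be toxic.

Next, she should clear treated and vehicle media at 3,000 g for 10 minutes and save an aliquot of each for ELISA, labeling that axis "total supernatant p24". The remainder goes through 20% sucrose at roughly 120,000 g for one hour at 4°C. She should blot equal proportions of each pellet for Gag.

She should then divide treated by matched vehicle for total, pelleted and cellular Gag. A higher total, a lower pellet and steady cellular Gag would point to blocked assembly with soluble release, reversing her conclusion.

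If the treated pellet is empty, spiking a treated sample with particle-containing vehicle medium should restore the band and show that recovery works. Adding 1% NP-40 before spinning tests whether pelleting depends on membranes. Proteasome inhibition tests whether degradation explains the loss, although she should not expect it to rescue particles. Imaging should show the loss of Gag clusters that colocalize with CD81.

Soluble release is an inference, and its route is unknown, so assaying the layer above the cushion would be a useful direct check. The size of the rise rests on one engineered, protease-deficient line. Since the drug also affects host proteins, she should not extend it to myristoylation-site mutants or other assembly inhibitors.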